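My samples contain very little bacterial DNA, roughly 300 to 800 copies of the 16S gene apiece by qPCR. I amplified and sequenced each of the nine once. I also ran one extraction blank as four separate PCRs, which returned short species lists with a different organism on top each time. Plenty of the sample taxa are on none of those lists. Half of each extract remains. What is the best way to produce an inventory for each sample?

An inventory written now would probably present stray reagent molecules as residents. When a contaminant averages one copy per reaction or less, pipetting delivers it haphazardly, so it can be prominent in a sample and missing from all four blank reactions.

Your priority is replication. Divide each remaining extract among several PCRs, three for example, and treat the blank likewise. Sequence them separately. Divide before amplifying, because portions of a finished PCR agree even about accidents. Keep only taxa that recur across a sample's reactions and that the controls do not explain. At your loads, much of each list may disappear, and some samples may yield nothing defensible.

Had your blank reactions shared a dominant contaminant, you could have measured taxa against its level inside each sample. You would accept those above it, reject those below about 20% of it, and regard those between as likely if no blank held them. Your blank reactions disagree, so that shortcut is unavailable.

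Finally, reproducibility shows that DNA is in the extract. It cannot exclude contamination during collection or transfer from a neighboring sample.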